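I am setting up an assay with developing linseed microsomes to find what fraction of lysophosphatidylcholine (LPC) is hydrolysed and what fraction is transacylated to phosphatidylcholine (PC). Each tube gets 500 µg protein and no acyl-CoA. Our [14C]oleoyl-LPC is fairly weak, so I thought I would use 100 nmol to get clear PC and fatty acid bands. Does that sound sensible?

A quick run at that dose could show mostly hydrolysis even if your membranes favour transacylation at their native LPC level. A large excess can change which product dominates.

Begin by measuring their LPC, using TLC followed by gas chromatography of methyl esters with an internal standard. Call the amount per tube E, and add an amount A that matches it or is slightly lower. At the safflower value of about 14 nmol/mg, your tubes would hold only 7 nmol, though linseed needs its own measurement. Get your signal from a hotter stock.

Take time points over 15 minutes at 30 °C. The dose effect rests on little evidence, so compare 0.5, 1, 2 and 5 times E.

Scrape diacylglycerol as well, because it probably derives from the new PC. With T as PC plus diacylglycerol counts and H as fatty acid counts, your transacylated fraction is T/(T + H). Should you need nmol of PC, use T/(2S), where S is the stock specific activity times A/(A + E), assuming the pools mix and react alike.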